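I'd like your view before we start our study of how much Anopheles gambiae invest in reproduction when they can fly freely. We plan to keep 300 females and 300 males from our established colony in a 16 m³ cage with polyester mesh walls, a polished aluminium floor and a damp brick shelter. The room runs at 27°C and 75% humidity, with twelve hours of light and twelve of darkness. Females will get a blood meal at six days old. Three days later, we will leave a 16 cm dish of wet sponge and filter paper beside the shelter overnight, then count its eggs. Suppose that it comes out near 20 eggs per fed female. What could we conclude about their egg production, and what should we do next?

Twenty eggs per fed female would be low for Anopheles gambiae, which commonly matures 50 or more per batch. It is tempting to read that as a cost of flight, but a dish count measures production only if females lay their eggs, and lay them in the dish. That is reasonable in a small cage where the dish is close by and nothing else resembles water. Your cage may be different.

Your temperature and humidity are suitable, and three days is normally enough for eggs to mature. Six days with equal numbers of males should allow mating, although a colony adapted to small cages might mate less well here, and virgins generally retain their eggs. Some mated females may also hold theirs beyond a single night.

The larger worry is where the eggs land. Gravid females use both moisture and visual cues, and can drop eggs in flight. Your dish covers only 3.14 × 0.08 × 0.08, or about 0.02 m², while the whole polished floor might look like water in dim light. The damp brick could attract laying too. Eggs on either would be easy to miss, and dissection afterwards would not expose the loss, because those females would simply look spent.

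You could therefore conclude only that females produced at least about 20 eggs each on average. You could not infer reduced investment, and attributing anything to flight would also need a confined comparison group.

Before the main study, I would run one pilot with two precautions. First, cover the floor with matt white paper, searching it and the brick for stray eggs. Second, remove about 30 fed females roughly 48 hours after feeding, before laying is likely, hold them until the next day without a laying site, and count their mature eggs by dissection. That measures production directly.

I expect the ovarian counts to be well above 20. I am fairly confident of that, but much less sure that the floor would be the main cause of any shortfall in the dish.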